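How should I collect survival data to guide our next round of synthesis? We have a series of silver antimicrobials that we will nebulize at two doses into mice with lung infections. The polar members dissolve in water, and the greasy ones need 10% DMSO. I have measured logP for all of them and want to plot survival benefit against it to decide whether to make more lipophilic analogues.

Most people would put the whole series in 10% DMSO, but that may suppress the polar compounds' high-dose benefit and create a false trend favoring lipophilicity. Give the polar ones in water, and calculate every benefit against a concurrent infected sham receiving the same vehicle. The interaction is not firmly established, so check it with bridging arms of polar compounds in DMSO, especially at the top dose. If their benefit shifts, plot each vehicle separately, because a pooled slope would mix the effects of formulation and lipophilicity.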